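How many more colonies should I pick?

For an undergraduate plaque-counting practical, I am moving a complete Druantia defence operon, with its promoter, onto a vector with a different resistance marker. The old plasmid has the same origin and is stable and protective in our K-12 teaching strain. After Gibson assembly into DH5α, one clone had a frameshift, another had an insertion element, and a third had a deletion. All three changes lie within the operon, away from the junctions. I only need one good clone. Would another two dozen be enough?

Change the host before picking more. Different disabling changes scattered through an expressed defence operon suggest that DH5α is selecting against working copies, so further colonies may all be broken too. Transform the assembly directly into your plasmid-free teaching strain, which you know supports the active system, even if it transforms poorly. Sequence several whole plasmids, confirm protection against an empty-vector control, and keep your stock in that strain. Host intolerance is only an inference here, but getting intact clones from the same reaction would support it.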